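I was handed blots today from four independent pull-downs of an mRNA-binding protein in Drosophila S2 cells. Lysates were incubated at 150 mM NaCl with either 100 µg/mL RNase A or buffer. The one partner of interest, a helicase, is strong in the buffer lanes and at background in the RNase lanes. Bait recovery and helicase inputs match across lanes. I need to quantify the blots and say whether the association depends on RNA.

Is there any reason to distrust the ordinary reading? This assay can mislead when a partner stays bound after digestion at 150 mM NaCl. Tightly packed messenger ribonucleoprotein particles can apparently keep the enzyme away from their RNA, so a bridged partner looks independent of it. If I had a persistent band, I would ask for digestions at 450 and 600 mM too, each beside an undigested control.

But this helicase already comes off at 150 mM, so the enzyme plainly reached the RNA that matters. The buffer control shows that incubation alone does not release it, and the matching bait and inputs argue against failed capture or protein degradation. Extra salt conditions would not change the answer.

I will subtract background, divide helicase by bait in each lane, and divide each treated ratio by its untreated counterpart. Then I will plot all four values and report that the association is RNA-dependent under these conditions, consistent with an accessible RNA bridge. The existing blots are enough for that statement.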